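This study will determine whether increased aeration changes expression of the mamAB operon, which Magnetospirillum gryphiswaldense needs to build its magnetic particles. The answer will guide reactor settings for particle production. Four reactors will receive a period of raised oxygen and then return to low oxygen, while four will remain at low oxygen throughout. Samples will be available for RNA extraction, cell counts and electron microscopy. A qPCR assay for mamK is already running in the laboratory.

A quick result from mamK would assign one gene's behavior to the entire operon. MamK helps align particles, and its transcript could hold steady while those for iron transport or crystal formation change. The frequency of such divergence is uncertain, so we will test for it directly.

**Measurements.** We will list every operon gene by role and assay each at matched times before, during and after aeration. Particles per cell and growth will be recorded alongside, allowing for lags.

**Estimation.** After confirming near-perfect efficiency, we will define ΔCq as target Cq minus mean reference Cq. Control minus aerated ΔCq gives log2 fold change, plotted separately by gene and time with confidence intervals.

**Agreement.** We will fit gene, oxygen, time and their interactions, with random effects for reactor and RNA sample. Interactions containing gene and oxygen will indicate divergence, which we will check using between-gene Cq differences and second amplicons.

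**Reporting.** An operon-wide claim will require agreement among genes. Otherwise, we will report each and identify those tracking particle number. Concluding no effect will require every interval to lie within our chosen margin of ±0.5 log2 units.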